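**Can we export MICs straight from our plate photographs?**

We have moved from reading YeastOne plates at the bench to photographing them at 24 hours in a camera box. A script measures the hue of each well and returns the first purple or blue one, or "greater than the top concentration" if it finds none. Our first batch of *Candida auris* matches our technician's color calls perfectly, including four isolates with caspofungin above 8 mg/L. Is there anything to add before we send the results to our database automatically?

**Best answer**

Yes, make the script hold every all-pink caspofungin row for manual review. Your camera and technician agree because both are reading the same metabolic dye. Inhibited wild-type *C. auris* can turn that whole row pink, so even a perfect hue measurement cannot distinguish it from an *FKS1* mutant.

For held plates, view the well bottoms with a magnifying mirror at the 24-hour reading. Enter the lowest concentration with roughly 50% less growth than the drug-free well, ignoring hue, and tag it as a growth endpoint. Keep "above 8" only when no well shows that drop. Retest your four isolates this way.

Leave the color logic in place for other caspofungin rows and for micafungin, anidulafungin and fluconazole. Growth reading undercalls resistance to those three. Then add an alert requesting *FKS1* sequencing whenever micafungin or anidulafungin exceeds 0.25 mg/L, and block resistance calls based solely on caspofungin.

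The override is off-label and the alert is a screen with limited supporting evidence. Check both on your setup against sequenced strains and reference microdilution.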